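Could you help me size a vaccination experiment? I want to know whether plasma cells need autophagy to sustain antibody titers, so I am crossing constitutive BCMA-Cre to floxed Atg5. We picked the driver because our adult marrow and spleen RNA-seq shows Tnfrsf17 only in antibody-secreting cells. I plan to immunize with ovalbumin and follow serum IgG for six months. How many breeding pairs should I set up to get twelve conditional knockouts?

Set up only a pilot cross for now, because you may be making whole-body knockouts, and mice lacking Atg5 everywhere die around birth. Although Tnfrsf17 is confined to antibody-secreting cells in adults, it is briefly transcribed in 4- to 8-cell embryos. Excision then passes to all descendants, and constitutive BCMA-Cre labels the entire animal. Neither adult RNA-seq nor a direct reporter in adults would warn you.

1. Breed one reporter litter and compare blood and kidney between Cre carriers and Cre-negative reporter siblings.
2. Test for the deleted Atg5 allele in non-lymphoid tissue from Cre-positive floxed heterozygotes. The ubiquitous labeling rests on one line and one sensitive reporter, so your allele could recombine less readily.
3. Screen any replacement driver in embryo transcriptomes, one stage at a time from oocyte through early post-implantation. Constitutive Blimp1-Cre is unsuitable too.
4. Consider CreERT2 induced in adults, validated alongside uninduced controls.

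Calculate breeding numbers once deletion is demonstrably restricted. Until then, falling titers could not be attributed to autophagy within plasma cells.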